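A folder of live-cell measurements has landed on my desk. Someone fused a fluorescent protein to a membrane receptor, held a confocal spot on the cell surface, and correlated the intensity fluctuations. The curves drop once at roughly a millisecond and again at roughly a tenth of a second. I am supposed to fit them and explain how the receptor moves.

Blinking is my first thought for the early drop, but the spot also samples receptor on intracellular membranes, even without free fluorophore. Ignoring that would inflate my dark fraction and surface count. I will fit a weighted sum of slow 2D and fast 3D diffusion, multiplied by a photophysics factor initialized at 5–10 µs and kept much faster than either. Before processing the folder, I will remeasure a few cells at twice the pinhole diameter. Crossing a larger volume takes longer, so an early drop that shifts later means diffusion, while an unmoved one means photophysics.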